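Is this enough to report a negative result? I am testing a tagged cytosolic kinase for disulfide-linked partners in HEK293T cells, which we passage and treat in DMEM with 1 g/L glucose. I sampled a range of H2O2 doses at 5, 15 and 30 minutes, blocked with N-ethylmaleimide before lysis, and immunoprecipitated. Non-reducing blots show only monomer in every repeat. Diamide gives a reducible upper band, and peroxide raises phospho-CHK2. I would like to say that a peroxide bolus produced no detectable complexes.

Yes, that statement fits your data.

A blank peroxide lane deserves suspicion when the cells were raised in high-glucose medium, around 4.5 g/L. That can conceal complexes, at least for tagged p53, possibly by supplying NADPH for their rapid reduction. Your cells already live in 1 g/L and receive the oxidant there, so this explanation does not apply and you have no medium change to make.

The ordinary checks are covered too. The diamide band shows that your blocking, pulldown and blot can preserve and detect a disulfide-linked form of the kinase. CHK2 phosphorylation shows that peroxide reached the cells. Your early samples make it less likely that a brief response came and went.

Write that no intermolecular disulfides were detected after bolus H2O2 at the doses and times tested. Show the reducing and non-reducing panels with both controls, and give the medium composition in the methods as usual. Keep the word "detectable", since a blot cannot exclude a very small oxidized fraction.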